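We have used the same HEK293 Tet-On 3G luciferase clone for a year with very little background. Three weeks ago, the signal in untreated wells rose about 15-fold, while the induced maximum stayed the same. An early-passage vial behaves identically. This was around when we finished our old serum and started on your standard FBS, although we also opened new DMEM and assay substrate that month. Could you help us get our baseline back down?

The new FBS is the likeliest cause. Standard serum can contain enough residual tetracyclines to partly activate Tet-On 3G, raising the baseline without changing the maximum. Your early-passage result argues against clone drift, and DMEM is an unlikely source.

Switch to a tetracycline-tested FBS lot, ideally one validated in a Tet reporter assay. Wash the cells twice with PBS, replate in fresh medium, and wash and feed again once they attach. Background should fall within two to three days, although full recovery may take a couple of passages.

To confirm, grow cells in the current and tested sera for 72 hours using the same DMEM, adding 100 ng/mL dox to half the wells for the final 24 hours. Include any remaining old serum, plus cell-free wells with substrate. High background only in the current FBS settles it. High cell-free readings point to the substrate or plate, so replace those. If both sera give high background with clean blanks, try another DMEM lot and fresh supplements in case of dox carryover. Keep untreated wells away from induced ones to avoid light spillover.

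Please send us the FBS lot number and your results so we can look into it. Before ordering a replacement in bulk, try it on your clone and reserve that lot, since Tet-On 3G can respond to levels below some assays' detection limits.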